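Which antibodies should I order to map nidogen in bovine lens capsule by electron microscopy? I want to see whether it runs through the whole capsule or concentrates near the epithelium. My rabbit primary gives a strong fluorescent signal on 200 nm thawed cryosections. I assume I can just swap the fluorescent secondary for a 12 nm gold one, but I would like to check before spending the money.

**Best answer:** Order unconjugated goat anti-rabbit IgG and gold anti-goat IgG. Lens capsule is dense matrix, where a gold secondary can label sparsely despite bright fluorescence, probably because it penetrates poorly. Plain IgG may reach buried primaries and give the gold more accessible binding sites.

Block with IgG-free BSA, never goat serum. Apply primary overnight at 4°C, the unconjugated bridge for two to three hours, and gold at about 1:15 for two hours, washing after each. The gain isn't established for every target, so run your simple swap alongside, with no-primary controls.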